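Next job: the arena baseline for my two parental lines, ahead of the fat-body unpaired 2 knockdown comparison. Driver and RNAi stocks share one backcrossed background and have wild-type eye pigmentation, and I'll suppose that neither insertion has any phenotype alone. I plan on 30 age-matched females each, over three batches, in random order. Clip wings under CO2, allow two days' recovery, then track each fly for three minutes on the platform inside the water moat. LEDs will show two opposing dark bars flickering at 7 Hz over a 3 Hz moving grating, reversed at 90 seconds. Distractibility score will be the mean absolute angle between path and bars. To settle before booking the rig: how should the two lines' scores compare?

My first thought is that this score depends on vision as well as attention. A fly that sees the grating poorly, or is drawn more strongly to the bars, will hold a smaller angle and look less distractible. Could that separate these lines? I would need a consistent difference in motion sensitivity or bar fixation, and I can't find a source for one. Both have wild-type eye pigmentation, they share a backcrossed background, and neither insertion is supposed to do anything alone. That question could matter when interpreting a knockdown effect, but it doesn't change this baseline.

I also wonder about CO2 and wing clipping, since both can alter walking. To create a gap, though, they would have to affect one line more than the other. With identical handling, two days' recovery and random testing order, I expect any residual effect to be small and shared.

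So I expect the two lines to score about the same, with broadly overlapping distributions and a mean difference within sampling noise. The grating should pull both away from the bars to a similar degree, although individual flies will vary. I would book the rig and run the baseline as planned.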